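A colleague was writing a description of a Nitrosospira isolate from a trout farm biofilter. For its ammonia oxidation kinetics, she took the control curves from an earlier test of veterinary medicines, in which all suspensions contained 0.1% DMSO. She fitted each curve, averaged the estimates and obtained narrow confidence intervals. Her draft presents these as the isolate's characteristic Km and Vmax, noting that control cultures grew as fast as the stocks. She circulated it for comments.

Curves like these arise because a screen gives every vessel the same solvent, allowing the medicine's effect to be isolated. Whatever the solvent does is therefore built into the baseline.

That matters for a strain description. DMSO at 0.1% can depress apparent Km and Vmax together by about 10% to a third without changing growth, and the curves retain their usual shape. Her growth comparison and narrow intervals cannot rule this out. Nitrosospira multiformis seems more affected than Nitrosomonas europaea, but results differ among laboratories, and her isolate needs its own test.

The essential revision is to remeasure without solvent, describing the present values as solvent-specific and probably low. No fixed multiplier can repair them.

She should first choose an acceptable bias, perhaps 10% either way. Next, she should wash about four independently grown cultures and divide each between solvent-free medium and 0.1% DMSO. Extra portions at 0.05% and 0.2% would show any dose dependence. All portions need parallel substrate series reaching saturation, with pH and temperature held steady.

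She should then fit each series to v = Vmax × S/(Km + S) and form each culture's DMSO-to-solvent-free ratio for both parameters. Comparing only Vmax/Km would let the two decreases cancel. On the log ratios, she should compute mean ± t × SD/√n, using the 95% t value with n − 1 degrees of freedom, and exponentiate the limits. The earlier controls are reusable only if both intervals fall within her tolerance. Failing to find significance does not meet that standard.

Finally, the description should give solvent-free means with intervals across cultures, and any solvent bias separately. It must specify total ammonium or free ammonia, the free fraction being 1/(1 + 10^(pKa − pH)), with pKa near 9.25 at 25 °C.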